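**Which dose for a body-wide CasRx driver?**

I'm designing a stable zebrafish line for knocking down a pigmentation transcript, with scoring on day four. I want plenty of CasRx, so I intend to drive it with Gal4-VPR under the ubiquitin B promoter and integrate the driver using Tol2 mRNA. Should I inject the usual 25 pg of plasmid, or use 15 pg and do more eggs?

Both doses will kill essentially all your embryos by day five. Gal4-VPR protein is lethal when expressed this way, so switch to QF-VPR and put CasRx under QUAS. Most embryos tolerate it, early activation is similar, and you can get founders with some work.

Try both of your doses with 25 pg of transposase mRNA and a reporter, watching health and signal for five days. Don't push the amount very high, or QF-VPR starts causing harm as well.

Then measure reporter brightness and actual knockdown in each line. Ubiquitous QF-VPR lines can be too weak for CasRx. I have a suspicion that low-copy fish get selected along the way, but it could just as well be where the insert landed or how strong the promoter is.

For a weak line, I'd give heat-shock QF-VPR the first shot, since it does support knockdown. Shock twice for 1 hour at 37°C on day two and twice for 30 minutes at 38°C on day three, spacing each pair 8 hours apart. Start by recloning your driver as QF-VPR.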